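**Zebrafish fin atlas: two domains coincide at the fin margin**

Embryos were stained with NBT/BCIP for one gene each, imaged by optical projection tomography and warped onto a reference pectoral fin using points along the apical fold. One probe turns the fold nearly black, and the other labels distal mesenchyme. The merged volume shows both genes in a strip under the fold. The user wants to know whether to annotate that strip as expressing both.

Most people first add landmarks and refit, but dark precipitate has blocked the autofluorescence needed to place them. Expect signal from a hidden fold to map inward, creating false overlap with mesenchymal genes.

Stain new embryos using a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde, and place landmarks on the now visible fold. This may shrink the strip, but warping still cannot reliably separate touching layers. Annotate it as probably artefactual unless sections or double labelling in one fin show both transcripts there.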